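Cut the charged form of a reagent tenfold, see it modify an ion channel only a little more slowly, and you might decide that this form hardly matters. You could be quite wrong. The rate can already be near its maximum, probably because the reagent must wait for the channel to expose its target.

You could misjudge flies too. Hybrid males given one chromosome segment from a donor species may reject donor females as completely as ever, although their preference has moved. Other cues probably keep rejection total. In each case the readout is pinned at its limit while something beneath it changes.

Now consider a routine plan.

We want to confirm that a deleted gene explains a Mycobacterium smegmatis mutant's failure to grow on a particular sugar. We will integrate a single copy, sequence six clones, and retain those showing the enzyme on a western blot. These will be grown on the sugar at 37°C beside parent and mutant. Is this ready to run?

Think of the enzyme as the reagent, or the fly's aversion, and growth as the modification rate, or his refusal. The enzyme might fall a long way, even out of sight, before growth responds. Our filter would then throw away successful complements. We can only suspect that here, and growing the bandless clones will tell us. Unlike the channel and fly workers, we needn't weaken the test, since restored growth is all we're asking about.

A relative shows why it's worth checking. In M. marinum, an integrative esxB/esxA complement can grow inside amoebae roughly like wild type while EsxA stays undetectable. Very little probably suffices, so an absent band is no reason to discard a correct clone. Amend the plan: choose two or three clones by genotype, test them in at least three independent experiments, and report growth and expression separately for each.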